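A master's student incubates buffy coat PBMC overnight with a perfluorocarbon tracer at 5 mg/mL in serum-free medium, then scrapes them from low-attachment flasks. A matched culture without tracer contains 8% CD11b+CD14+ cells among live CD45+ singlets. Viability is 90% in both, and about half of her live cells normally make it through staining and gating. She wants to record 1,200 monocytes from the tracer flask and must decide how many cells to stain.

Question 1. Most people would first try 1,200 / 0.08 = 15,000 live events, perhaps tripled for safety. Why does this fall short?

Answer. It assumes that labeling preserves composition. Overnight perfluorocarbon exposure can lower the measured monocyte fraction roughly tenfold without harming viability. Multiplying her baseline by 0.06–0.12 predicts about 0.5–1%, so even 45,000 events would hold only a few hundred monocytes.

Question 2. How many cells should she stain?

Answer. Without pilot data, she needs target / (baseline × 0.05) live events, or 1,200 / 0.004 = 300,000. She should therefore stain 300,000 / (0.90 × 0.50), about 670,000 cells. Support for 0.05 is thin, so she should run paired cultures from several donors and substitute a value just below her lowest labeled-to-unlabeled ratio.

Question 3. Does reaching 1,200 show that recovery was good?

Answer. No, the recovered monocytes could be an atypical minority. She should compare absolute yields, stain a cold EDTA rinse of the flask for adherent cells, and use CD64 with HLA-DR to find monocytes whose CD14 has dimmed.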